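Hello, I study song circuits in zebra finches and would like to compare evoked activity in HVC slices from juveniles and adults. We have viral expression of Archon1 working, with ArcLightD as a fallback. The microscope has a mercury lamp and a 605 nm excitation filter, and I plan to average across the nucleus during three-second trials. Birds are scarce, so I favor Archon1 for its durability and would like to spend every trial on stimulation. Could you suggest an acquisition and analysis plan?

Please reserve some trials for illumination alone, as they will matter more than extra stimuli. The durability you mention belongs to individual cells under intense red laser excitation. Your lamp and filter excite Archon1 inefficiently, and an average across HVC includes the tissue's own fluorescence. Such recordings can be fainter than ArcLightD recordings and decline roughly twice as far. I would anticipate several percent per trial, which may exceed the evoked signal.

First, interleave stimulus-free trials at every recording site, with exactly the same light level and length as the real ones. Do this for both ages, and for ArcLightD if you have labeled tissue.

Second, quantify the decline on raw, unfiltered data as 100 × (F_start − F_end) / F_start. Tabulate it with resting intensity and the absolute drop, because a faint preparation shows a larger percentage for the same lost light.

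Third, image uninjected slices of each age with each filter set. Fading autofluorescence is a suspected but unconfirmed contributor, and these slices will indicate its share of your brightness and drift.

Fourth, take the stimulated trace minus its stimulus-free partner and divide by resting fluorescence. An alternative is to remove an exponential fitted only outside the response. Leave a wide gap for the tail, as a population signal can retain over a third of its height for more than a tenth of a second, and ArcLightD lingers about twice as long.

Fifth, test your correction on a stimulus-free trial that played no part in constructing it. It should leave a flat line. Do not trust an apparent hyperpolarization or slow age difference unless it is larger than the residual.

Then choose your indicator by weighing drift and response size separately, since Archon1 may still respond more strongly. My estimates have a narrow evidence base and may not transfer to finches, so let your first slices settle the choice.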